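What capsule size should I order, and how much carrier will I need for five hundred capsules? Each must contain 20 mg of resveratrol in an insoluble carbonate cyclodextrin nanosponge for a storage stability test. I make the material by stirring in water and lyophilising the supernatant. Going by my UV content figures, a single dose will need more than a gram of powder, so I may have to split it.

Revisit loading before ordering, because the carrier requirement might fall about tenfold. Water probably starves the network of dissolved resveratrol, and sedimented product gets discarded.

If your polymer stays insoluble and workable in absolute ethanol, stir it at 5 mg/mL in fully dissolved 10 mg/mL ethanolic resveratrol for 48 hours, shielded from light. Filter, dry and assay the solid. The gain is not assured for this drug, so check water and 50% ethanol with matching recovery.

Carrier per capsule is 20 mg divided by the best measured drug-to-carrier mass ratio. Base both orders on that.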